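In intact Hydra, the stretch-activated channel blocker gadolinium chloride (GdCl3) can markedly increase macropinocytic actin cups without detectably increasing vesicles labeled by a short pulse of pH-sensitive dextran. Anyone who reads the extra cups as extra uptake, and cuts animal numbers to match, risks collecting too few vesicles.

The cause is unknown. The extra cups may stall or abort. Alternatively, they may close into vesicles that are too new or too poorly acidified for the dye to reveal. In any system, the number of intermediates depends on how long they last as well as how often they form, so a snapshot of cups cannot establish the rate of completed uptake.

The mismatch is known for Hydra vulgaris given 50 µM GdCl3 together with pHrodo Red dextran, and it shouldn't be assumed for other tracers, timings, drugs or organisms. The preparation matters too. In amputated body columns threaded on a filament, where cups are already frequent, the same dose gives no clear increase in cups. Take baselines from the preparation you will use, and by default measure cargo before claiming or budgeting for more uptake. Control yield is only a starting estimate, because a treatment could raise or lower it.

A workable cargo assay is to incubate animals for 20 minutes in about 5 µg/ml pHrodo Red dextran (10,000 MW), with or without 50 µM GdCl3. Wash them in Hydra medium, anesthetize them in 2% urethane and image immediately, because urethane is cytotoxic. Count the fluorescent puncta, bearing in mind that this cannot separate failed closure from failed detection.

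If your conclusion hangs on that distinction, let the drug act first, then pulse treated and control animals with pH-insensitive dextran, ideally alongside pHrodo in another color. Score cups, vesicles and total internalized signal after washing and again after a short chase. If a gain appears only with the pH-insensitive dye or the chase, try changing tracer or timing first.

Counting cups is right when cups are the endpoint, and 15 minutes in 50 µM GdCl3 does enrich them in intact Hydra. It is also right to read actin rings in untreated threaded columns as sites of fluid uptake, because cups there engulf dextran as they close. If you need vesicles, budget as many treated animals as controls, and reduce that number only when a cargo assay shows a repeatable gain under your conditions.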